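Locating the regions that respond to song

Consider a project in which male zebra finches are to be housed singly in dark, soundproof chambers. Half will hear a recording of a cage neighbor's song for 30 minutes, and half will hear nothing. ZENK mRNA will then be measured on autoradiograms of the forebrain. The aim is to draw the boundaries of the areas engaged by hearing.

ZENK expression reflects what a bird did as well as what it heard. Hopping induces the gene beside the song nuclei, and playback can prompt hopping even in complete darkness. Boundaries drawn from song versus silence may therefore enclose movement areas.

Film both groups under infrared, and classify the birds by a single stillness criterion before examining the autoradiograms. Analyze those that moved separately, accepting that this costs animals and may leave the less responsive ones. Draw the auditory boundaries where awake, still listeners show more expression than awake, still controls.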